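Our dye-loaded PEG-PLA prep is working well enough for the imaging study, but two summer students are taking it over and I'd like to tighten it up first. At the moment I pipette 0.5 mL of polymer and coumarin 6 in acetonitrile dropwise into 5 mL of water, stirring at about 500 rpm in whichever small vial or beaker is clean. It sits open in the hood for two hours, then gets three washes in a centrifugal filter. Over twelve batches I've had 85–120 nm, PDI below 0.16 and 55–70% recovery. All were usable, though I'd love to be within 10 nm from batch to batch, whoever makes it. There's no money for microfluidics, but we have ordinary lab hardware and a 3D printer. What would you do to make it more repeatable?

I'd replace the dropwise addition with one quick injection and fix the mixing geometry. Particles form as the liquids meet, so the changing vessel and each person's dripping technique are your likeliest sources of scatter.

- Use one vial type and one stir bar. A 20 mL scintillation vial with a 12 to 15 mm bar suits this volume. Stay with the same plate at around 700 rpm, backing off if the vortex reaches the bar.
- Print a holder that centres the vial and guides the pipette, with the tip submerged, halfway to the wall and clear of the bar. Keep the plastic away from acetonitrile. If you stay with dripping, fix the tip's height above the liquid, since with brisk stirring a fall of a few centimetres can speed mixing severalfold.
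- Deliver the whole 0.5 mL in about one second, using the same tip type and stopping at the first stop to avoid bubbles.
- Make a shared stock from one polymer lot and store it in tightly sealed aliquots in the dark. Bring both liquids to a set temperature, and check the polymer is fully dissolved.
- Keep the two hours of evaporation, with the same stirring and sash height, shielded from light.
- Specify the filter cutoff, g force and retained volume. Stop each spin at about 0.5 mL and rinse the membrane when collecting, since overconcentration causes aggregation and losses.

Make three batches this way, sizing before and after washing. If they only diverge afterwards, work on the filtration. Then have each student make three, and measure one sample repeatedly to see how much of your 10 nm allowance the sizing itself uses.

Faster addition will probably give somewhat smaller particles. If you need to match earlier imaging batches, raise the polymer concentration at the same dye ratio before fixing the protocol.

If the students still differ, borrow a syringe pump and inject through a fixed, submerged needle, starting around 5 mL/min. Pooling three batches is also an easy way to even out the remainder. A short video of you making a batch will teach the injection better than written instructions.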